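An autophagy researcher naturally assumes that the faster gel band of the protein LC3B is its lipid-attached form. In purified reactions, however, the activating enzyme also makes a soluble intermediate that can migrate there. A strong band may therefore appear even when no lipid has been attached.

A neurochemist faces similar trouble with amyloid precursor protein. The cleavage that releases it from cells removes so little mass that released and intact forms nearly coincide on a blot. Unless intact protein is excluded, their combined signal overstates release. Both measurements establish how far something moves, while leaving open how many things move that far.

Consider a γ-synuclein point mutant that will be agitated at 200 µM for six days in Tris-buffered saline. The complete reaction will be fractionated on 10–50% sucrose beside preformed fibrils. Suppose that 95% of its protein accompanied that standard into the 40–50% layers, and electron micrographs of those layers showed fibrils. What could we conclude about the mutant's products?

The assignment rests on shared migration, which adds any fellow traveller to the expected species' total. The dense layers are analogous to the two gel bands, with fibrils as the presumed occupant and dense oligomers in the position of the intermediate or intact precursor. We could conclude that 95% sediments deeply and that some of it is fibrillar. Micrographs cannot divide up the mass, so reporting 95% fibrils might erase a substantial oligomer population.

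To resolve it, use a particular property of dense synuclein oligomers: they can enter 50% sucrose with fibrils, but are left in the supernatant by 100,000g for 30 minutes without sucrose. Pellet a fresh aliquot this way and measure s, the fraction remaining soluble. Run the supernatant on the gradient at 113,000g for four hours, and measure m, the share of recovered protein in the zone marked by fresh monomer. Report the fibril fraction as 1 − s, monomer as s × m, and oligomer as s × (1 − m).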